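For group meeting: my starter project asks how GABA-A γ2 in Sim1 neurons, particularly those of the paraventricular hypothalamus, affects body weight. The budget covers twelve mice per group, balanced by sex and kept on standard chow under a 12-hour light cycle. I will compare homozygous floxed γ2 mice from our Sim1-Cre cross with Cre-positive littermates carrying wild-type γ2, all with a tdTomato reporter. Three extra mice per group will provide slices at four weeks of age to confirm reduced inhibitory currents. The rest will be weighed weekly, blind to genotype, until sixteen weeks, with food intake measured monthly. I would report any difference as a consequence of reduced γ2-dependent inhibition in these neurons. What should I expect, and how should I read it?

If we weaken inhibition onto paraventricular neurons that suppress feeding, we would expect lighter mice. Our confidence in that direction is only moderate, since Sim1 neurons are a mixed population and have all of development to compensate. We might well see a lag around weaning, when pups must start feeding themselves, followed by partial recovery.

Could the comparison itself mislead us? Both groups carry Cre and the reporter, so those effects should cancel, and littermates share maternal care. The floxed allele could have an effect of its own, but an intronic loxP pair is usually quiet, and we would hesitate to fund another group for it. Failed deletion should show in the slices, although some current will probably persist through receptors lacking γ2. With six mice of each sex per group we could miss a difference of a few percent, so we should model sex and litter and give confidence intervals.

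Timing worries us more. A mouse that undereats for two weeks after weaning can stay small for months while eating normally for its size. Monthly intake measurements could miss that episode entirely, and we might then mistake an early growth deficit for altered adult energy expenditure. Anatomy also limits us, because Sim1-Cre acts in the supraoptic nucleus, parts of the amygdala and elsewhere. Paraventricular recordings confirm that the deletion worked there without locating the cause of any weight change.

So we keep the cohort and controls, start weighing at two weeks, and measure intake weekly from weaning to six weeks, using cages grouped by sex and genotype. We then read any difference as the result of lifelong γ2 loss across Sim1-lineage cells, with the paraventricular nucleus as a candidate site. A gap that opens early and then holds or narrows would suggest a growth effect, while one that keeps widening would favor a continuing role in energy balance.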